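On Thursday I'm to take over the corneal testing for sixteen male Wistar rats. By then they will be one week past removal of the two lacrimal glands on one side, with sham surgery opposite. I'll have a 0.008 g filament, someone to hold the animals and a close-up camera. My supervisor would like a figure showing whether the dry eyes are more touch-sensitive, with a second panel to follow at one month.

I should record two answers for every press: did the eye blink while I was pressing, and did it blink right after I let go? At this stage, dry eyes blink less than sham eyes under the filament but frequently blink on release, which is rare on the sham side. If I wrote down only "blinked", my figure would show hypersensitivity and bury the weaker pressure response.

Before Thursday I need a hold and a release window that I can keep steady. I'll try practice clips showing tip and lids to pick them. Then I'll do ten central presses per eye. I also need untouched footage in windows of matching length, to set the release blinks against the dry eye's higher background blinking.

Each panel gets three percentages per eye: pressure, release and either, with no press counted twice in the last. Nobody knows what causes release blinks, so "pain" stays out of the legend.

At one month I expect both pressure and combined scores to exceed sham, but I'll check. Wherever they disagree, I'll show both and won't call the eye hypersensitive on the combined score alone.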